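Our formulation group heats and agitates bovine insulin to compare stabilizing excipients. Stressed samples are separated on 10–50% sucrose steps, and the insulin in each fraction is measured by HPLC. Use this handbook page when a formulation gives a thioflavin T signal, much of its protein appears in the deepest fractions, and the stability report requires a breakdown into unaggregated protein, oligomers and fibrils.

Deep fractions may hold dense oligomers too, so calling them fibrillar can inflate the fibril figure. Evidence for this overlap comes mainly from one synuclein variant, so validate the separation for insulin.

1. Mix without sonication, which fragments fibrils, and retain an unspun reference.
2. Pellet fibrils first, at 100,000g for 30 minutes in buffer lacking sucrose, so that soluble oligomers stay behind. Confirm that preformed insulin fibrils clear.
3. Divide supernatant concentration by reference concentration to obtain s, the soluble share.
4. Promptly spin the supernatant through the sucrose steps at 113,000g for 4 hours. Run unstressed insulin alongside to locate the unaggregated zone, since native insulin self-associates.
5. Find m, that zone's share of recovered protein, allowing for fraction volumes. Check recovery, because percentages conceal losses.
6. Report 100(1 − s)% fibril, 100sm% unaggregated protein and 100s(1 − m)% oligomer. The supernatant cannot all be assumed unaggregated.
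7. Verify the assignments by electron microscopy. Extend the first spin if fibrils persist in the deepest fraction, and call a doubtful pellet "pelletable material."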